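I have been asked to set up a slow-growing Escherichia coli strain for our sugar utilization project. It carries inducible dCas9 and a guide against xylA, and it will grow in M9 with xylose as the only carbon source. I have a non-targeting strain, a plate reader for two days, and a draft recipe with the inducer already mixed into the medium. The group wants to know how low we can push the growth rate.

Before I use that recipe, I should think about timing. These cells need XylA to grow at all here. If I repress it during lag, the cells with the weakest knockdown may take over, even without mutating. Waiting until they are growing on xylose could nearly halve the minimum rate. That explanation is unproven and the benefit may not carry over to E. coli, so I will also keep wells induced at inoculation.

I will wash an uninduced exponential preculture, dilute it into xylose medium, and read OD every 15 minutes. Inducer goes in as soon as ln(OD) climbs linearly. The blank-corrected reading must still be below one eighth of the expected plateau, because existing enzyme needs about three doublings to thin out, and more if it is very stable.

After at least 24 hours, I will fit ln(blank-corrected OD) against time in short sliding windows. The number to report is the lowest slope after induction, alongside the earlier slope and that of the induced non-targeting strain at similar density. Rescue by glucose will tell me whether the block is catabolic.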